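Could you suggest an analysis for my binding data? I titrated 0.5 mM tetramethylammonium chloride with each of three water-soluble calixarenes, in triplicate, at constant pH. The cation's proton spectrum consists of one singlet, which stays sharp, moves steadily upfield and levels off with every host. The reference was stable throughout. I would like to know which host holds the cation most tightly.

Most people would fit that peak and compare dissociation constants, and here that is right. Probe choice can reverse rankings when a molecule's different protons give different constants, but your cation's twelve protons are equivalent and report on every host.

Fit δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where P is total cation, L is total host and S = P + L + Kd. Check the residuals and take confidence intervals from your triplicates. The lowest Kd marks the tightest host, provided the differences exceed their uncertainty.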